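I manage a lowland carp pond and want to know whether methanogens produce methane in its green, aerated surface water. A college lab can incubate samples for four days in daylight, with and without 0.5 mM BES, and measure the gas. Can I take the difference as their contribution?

You need more than that difference. In oxygenated mountain lake water, this treatment actually increases net methane production in about a third of incubations. That may or may not carry over to lowland ponds, so check with triplicates on several dates, sampled every 6–24 hours for 96 hours.

Also request mcrA and methanogen 16S rRNA genes and transcripts from the first and last samples, because an unchanged rate could hide opposing effects. If BES increases production, don't subtract. Otherwise, wait for those markers before blaming or clearing methanogens.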